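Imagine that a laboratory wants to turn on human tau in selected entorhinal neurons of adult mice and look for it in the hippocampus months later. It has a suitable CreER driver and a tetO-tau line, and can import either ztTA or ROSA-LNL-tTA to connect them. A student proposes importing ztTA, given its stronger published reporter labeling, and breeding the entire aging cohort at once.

**1. How much is known about which line will work?**

Reporter labeling is an unreliable guide. With tetO-APP under CaMKIIα-CreER or Thy1-CreER, ztTA gives no detectable human protein in young adult cortex, whereas ROSA-LNL-tTA doubles or triples total APP. That ranking has not been established for tau, so ROSA-LNL-tTA is a sensible first candidate to test.

**2. What should precede the aging cohort?**

The laboratory should pilot the complete cross, with about four induced triples, four uninduced triples and four nontransgenics. Two weeks after the first tamoxifen dose, it should blot dissected entorhinal cortex for human tau, including a positive lysate. Total tau/GAPDH divided by the nontransgenic mean gives fold expression. Without this step, an empty hippocampus months later could simply mean that tau was never made.

**3. How does the blot decide the next move?**

Human tau in uninduced triples calls for testing mice without CreER. Signal in the positive lysate alone calls for genotyping and excision PCR. If the stop cassette remains, examine induction and driver. If it is gone, examine tTA and responder, or switch converter. If tau is sufficient and requires tamoxifen, breed the cohort.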